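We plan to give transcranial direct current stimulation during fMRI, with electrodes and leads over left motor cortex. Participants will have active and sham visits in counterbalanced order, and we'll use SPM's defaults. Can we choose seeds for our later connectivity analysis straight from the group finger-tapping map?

Practice effects are the obvious worry, but counterbalancing keeps them from favouring either condition.

My concern is that your map comes after an automatic filter. Filters tuned to ordinary examples silently drop real but irregular ones. In genome sequencing, a default read-depth filter can reject a true large deletion, making an affected person look like a carrier.

Your filter is SPM's requirement that voxels exceed 80% of global mean intensity in every volume. If hardware dims the stimulated cortex, you could lose your best seed and settle for its neighbour.

EEG equipment, probably through its cables, can darken real cortex out of this mask, leaving it untested. Your leads might do likewise, so overlay every first-level mask and the group mask on the anatomy, and inspect the mean images from both visits. If excluded cortex retains signal, lower the intensity threshold, add an explicit brain mask and refit. Choose seeds after confirming coverage.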